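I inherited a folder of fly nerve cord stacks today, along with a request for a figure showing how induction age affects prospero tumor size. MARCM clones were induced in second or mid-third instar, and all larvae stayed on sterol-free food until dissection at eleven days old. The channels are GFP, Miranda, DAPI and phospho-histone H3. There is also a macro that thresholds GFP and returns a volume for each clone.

The macro assumes that mutant cells stay green equally well in both groups. My late clones have been sitting for about a week, long enough to become quiescent-like, and many of their neuroblasts will have Miranda but no GFP. The early ones mostly keep growing, thanks to Chinmo-positive cells. I would probably inflate the very difference I am plotting.

So I need to find tumors in the Miranda channel, across the whole cord, before looking at green. Each connected three-dimensional mass of surplus neuroblasts gets a full cell count, nuclear Miranda included. I need uninduced larvae of matching age and diet to map the solitary normal neuroblasts, because old ones also become small and grow processes. Doubtful cells will go into a second tally so I can show both versions.

Afterwards I will calculate green members divided by all members for each group. Neither group's fraction can correct the other.

Adjacency is only an inference about lineage. I will ask for young clones to see whether the two counts coincide, and make sure the uninduced cords are free of masses.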